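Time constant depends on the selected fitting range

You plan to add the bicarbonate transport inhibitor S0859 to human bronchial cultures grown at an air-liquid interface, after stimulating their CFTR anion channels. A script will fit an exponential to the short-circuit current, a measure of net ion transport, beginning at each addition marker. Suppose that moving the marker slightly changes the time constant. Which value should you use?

**Likely explanation:** S0859 produces a small, temporary increase in current ahead of a modest decrease in human bronchial cultures. A range beginning at the marker contains both, and moving the marker changes their balance.

**Check:** Make sure secretion plots upward. Run matched cultures with CFTR blocked by 10 µM CFTRinh-172, adding S0859 to some and solvent to others. The increase persists under blockade, so note when it finishes.

**First thing to try:** Start the script after that time. Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final current, A the amplitude and τ the apparent time constant.

**Alternative:** If the blocked trace recovers to baseline, try subtracting it as a rough correction. Never subtract one that levels out lower, because you would lose real inhibition. S0859 lowers current even in pig bronchial cultures that lack CFTR.

**Decision:** Neither remedy is proven to yield accurate kinetics, so move the start later once more. Accept τ if it stays put and the increase leaves most of the decline visible. Otherwise, report only the inhibition at plateau.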